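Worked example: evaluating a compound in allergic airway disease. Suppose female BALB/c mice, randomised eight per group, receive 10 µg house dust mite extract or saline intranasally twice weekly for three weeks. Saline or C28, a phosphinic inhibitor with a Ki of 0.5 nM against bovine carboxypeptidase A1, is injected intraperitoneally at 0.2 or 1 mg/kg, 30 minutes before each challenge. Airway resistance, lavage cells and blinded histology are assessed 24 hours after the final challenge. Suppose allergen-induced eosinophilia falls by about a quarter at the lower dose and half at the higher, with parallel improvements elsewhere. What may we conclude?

A graded fall in eosinophils, accompanied by better airway resistance and blinded histology in randomised groups, is a coherent treatment effect. The question is how far its explanation can be taken.

One concern is whether enough active inhibitor reaches the lung within 30 minutes. Assuming a molecular mass of roughly 500, 1 mg/kg is about 2 µmol/kg, which would give a few micromolar if spread through body water. That rough figure is thousands of times the stated Ki. Small molecules are usually absorbed quickly from the peritoneum, the lung is well perfused, and the phosphinic group resists hydrolysis. Binding and clearance would have to remove well over 99% of the available compound to bring it near that Ki, which seems unlikely so soon. Poor exposure would also tend to hide an effect, so it would not explain the dose-related benefit.

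The identity of the target is a more substantial limit. The Ki was measured against a bovine pancreatic enzyme, whereas mice have several related zinc carboxypeptidases, including mast cell CPA3, a plausible participant in airway allergy. Concentrations well above the Ki could also inhibit related enzymes that bind C28 much less tightly. This leaves the efficacy result intact, but the experiment cannot say which enzyme is responsible.

We may conclude that C28, given before each challenge, dose-dependently attenuates house dust mite-induced airway disease in female BALB/c mice, reducing eosinophilia by about a quarter at 0.2 mg/kg and half at 1 mg/kg, with parallel functional and histological improvement. That is consistent with a role for a carboxypeptidase A-like enzyme, although naming one would need selectivity data on the mouse enzymes and evidence such as loss of the benefit in animals lacking its activity. Because dosing began with the first exposure, the result demonstrates prevention, and reversal of established disease remains untested.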